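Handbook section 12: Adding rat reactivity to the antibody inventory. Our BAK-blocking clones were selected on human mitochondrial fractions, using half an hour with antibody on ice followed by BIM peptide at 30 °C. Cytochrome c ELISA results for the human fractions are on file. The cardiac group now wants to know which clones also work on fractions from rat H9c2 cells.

1. Prepare duplicate rat and human fractions with 0.1 mg/mL antibody, so temperatures can be compared.
2. Before adding peptide, hold one set at 30 °C and one on ice for 30 minutes. A slowly binding ortholog can remain unbound in the cold.
3. Now add peptide and assay. Warming only at this stage lets irreversible activation overtake binding.
4. Include warmed, peptide-free controls with and without antibody, because heat can activate BAK.
5. Enter rat reactivity from the warm set, stating the temperature. Ice alone can make a usable clone look inactive.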